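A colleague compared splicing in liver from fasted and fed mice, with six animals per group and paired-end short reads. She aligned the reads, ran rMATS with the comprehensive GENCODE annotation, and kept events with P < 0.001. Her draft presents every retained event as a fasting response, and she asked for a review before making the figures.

Trusting everything below a strict cutoff is customary, but the P value tests whether counts change, without showing that both splice paths exist. rMATS builds candidates from the annotation, and hers includes isoforms that liver never makes. These can lengthen the significant list substantially, adding both real events and absent structures. The false ones probably borrow changing reads from expressed isoforms, although that explanation is untested.

She should rerun the same alignments with an annotation restricted to isoforms supported in either group, pruning gently. She should then match events by coordinates, allowing swapped path labels, and flag calls found only with full GENCODE.

Most importantly, she should verify each path separately against liver long reads or independent liver evidence. Failing that, she needs split reads at every defining junction, pooled across fasted and fed mice. Flagged calls that pass should stay.

The draft should give the unsupported fraction for each annotation at several minimum read counts. These checks are not a validated filter, so her headline events need RT-PCR.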